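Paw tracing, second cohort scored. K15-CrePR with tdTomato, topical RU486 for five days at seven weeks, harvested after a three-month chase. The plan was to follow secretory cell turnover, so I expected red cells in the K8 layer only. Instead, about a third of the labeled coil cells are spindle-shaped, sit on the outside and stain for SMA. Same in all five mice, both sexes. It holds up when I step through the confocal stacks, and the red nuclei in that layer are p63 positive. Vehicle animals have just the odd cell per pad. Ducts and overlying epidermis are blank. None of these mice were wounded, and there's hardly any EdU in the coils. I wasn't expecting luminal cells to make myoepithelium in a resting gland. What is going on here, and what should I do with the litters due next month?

Most likely you labeled myoepithelial cells directly by inducing at seven weeks. The K15 promoter appears to broaden as glands mature, so induction in pups favors luminal cells, while even a short adult pulse marks both layers. Myoepithelial cells then persist for months, mimicking luminal descendants. Your stacks and p63 support their identity, and the vehicle controls argue against leak. Scant EdU also argues against production by division, although a short pulse could miss slow turnover.

I would induce the new litters as pups. Early induction may not be selective in every colony, especially with sensitive tdTomato, so check the baseline:

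1. Give RU486 daily from postnatal day 5 to 9 (P5 to P9), piloting a pup dose. Harvest at P22, seven weeks and your original final age, with four or five mice each and separate vehicle litters at both ends.
2. Score the percentage of K8 cells and of SMA/p63 cells that are red, per mouse. Continue if myoepithelial labeling is near zero at P22 and luminal labeling clearly exceeds vehicle. A later rise beyond starting contamination and leak would make conversion worth pursuing.
3. Add a low-dose group for sparse clones. Adjacent luminal and myoepithelial pairs accumulating over time would support a shared origin.
4. Give a subset EdU in drinking water for two to four weeks as adults to catch rare divisions.

If you have spare adults, induce as before and harvest two to three days after the last dose. A similar myoepithelial share means direct labeling, and you can still follow turnover by scoring K8 cells separately. If pups also label in both layers, lower the dose or validate K8-CreER or K18-CreER, which you would also want before claiming conversion.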